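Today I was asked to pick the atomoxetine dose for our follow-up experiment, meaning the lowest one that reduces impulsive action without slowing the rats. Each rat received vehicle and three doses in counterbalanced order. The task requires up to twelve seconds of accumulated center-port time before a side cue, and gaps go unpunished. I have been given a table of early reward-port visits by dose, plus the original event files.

My dose choice will be only as good as the score behind the curve. That table covers completed responses, but rats back out and return several times as often as they go all the way. With so few visits to reduce, an effective low dose could look inactive, and I would recommend too much drug.

So I will start from the event files. Quick pre-cue returns without a side visit become premature initiations, and pre-cue side entries become false alarms. I will set flicker and disengagement cutoffs with doses masked, checking any video, and discard correction trials. Then I need events per trial, repeats included, for every rat and dose.

I am fixing the split at four seconds now, because short holds could dilute a benefit. Both outcomes get a repeated-measures model of dose, hold length and their interaction, allowing for sex, and both curves go into my recommendation.

Fewer initiations might just mean less movement. I will check completed trials, reaction times and individual rats, and ask for independent locomotor data before naming a dose.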